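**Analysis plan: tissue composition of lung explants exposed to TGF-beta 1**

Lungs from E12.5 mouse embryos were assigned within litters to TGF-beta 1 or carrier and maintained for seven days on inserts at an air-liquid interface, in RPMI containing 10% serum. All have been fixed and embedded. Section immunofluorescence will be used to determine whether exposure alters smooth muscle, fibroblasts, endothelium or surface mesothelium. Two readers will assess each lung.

**Default handling of mesothelium.** This compartment will be reported as not assessable, with no surface coverage calculated, unless its markers qualify below. WT1 and ALDH1A2 can both depart from their in vivo distribution after a week of culture without any treatment. A stained layer will therefore not be presumed on either the air or membrane side, and dual staining will not count as a safeguard. Requiring such a layer could classify normal explants as defective.

**Candidate panel.** ACTA2 and TAGLN will be tested for smooth muscle, POSTN for fibroblast matrix and EMCN for endothelium, since these tend to retain their native patterns. KDR is omitted because it is unreliable even where endothelium persists. S100A4 may supplement fibroblast assessment, without any requirement to match its whole in vivo pattern.

**Qualification.** Before treated samples are examined, all candidates, plus WT1 and ALDH1A2, will be applied to day-seven carrier explants from independent litters. Each run will include identically processed, uncultured E14.5 lung. A marker qualifies only by labelling its expected structure reproducibly across carrier explants. Failure confined to explants will suggest a culture effect, whereas failure in the reference tissue will prompt technical troubleshooting.

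**Reader preparation.** Readers will be instructed that absent, discontinuous or ectopic WT1 or ALDH1A2 is insufficient evidence of damage, faulty technique or a TGF-beta response. They will pilot the rubric on blinded controls. Any criterion that rates these abnormal will be revised, or its marker withdrawn, before groups are compared.

**Contingency.** If a mesothelial endpoint remains essential, we will sample from explantation onward to seek a valid shorter culture period, or validate an independent lineage label. Questions that do not require culture will use uncultured lungs.

**Limitations.** These expectations rest on limited qualitative evidence, and the extent, timing and cause of marker failure are unknown. No conclusion about mesothelial cell fate will be drawn from it.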